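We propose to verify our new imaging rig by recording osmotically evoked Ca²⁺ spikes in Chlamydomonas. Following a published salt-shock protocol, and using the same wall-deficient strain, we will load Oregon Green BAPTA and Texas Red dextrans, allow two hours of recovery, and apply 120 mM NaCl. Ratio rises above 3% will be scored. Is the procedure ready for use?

Reviewer's comment: Relying on a mutant to be responsive is risky when its sensitivity is inferred from another stimulus, because one defect can affect two responses in opposite ways. Had the authors proposed a drop to near-water, I would have requested walled cells. Wall-deficient strains tend to give no spikes there, for reasons still unsettled, and a working rig would look faulty.

Here nothing is being carried across stimuli. The challenge is 120 mM NaCl, applied to the very strain in which that response is established, and most cells should give a single spike. I recommend proceeding with the wall-deficient strain as proposed.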